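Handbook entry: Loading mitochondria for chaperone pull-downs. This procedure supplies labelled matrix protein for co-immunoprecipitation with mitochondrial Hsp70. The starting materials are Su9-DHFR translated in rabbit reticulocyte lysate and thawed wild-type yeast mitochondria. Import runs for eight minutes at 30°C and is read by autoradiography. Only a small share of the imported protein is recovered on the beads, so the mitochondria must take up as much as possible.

Most people would first precipitate the precursor and unfold it in urea. With Su9 this can depress import, probably by removing the lysate's targeting factors.

1. Leave the translation untreated and undiluted, so that those factors stay with the precursor.
2. Warm mitochondria for ten minutes at 30°C with 2 mM ATP and 2 mM NADH, so that they are energised.
3. Add lysate last and mix immediately, leaving little time for aggregation.
4. Adopt urea only if a denatured portion of the same translation gives more protected mature protein, because substrates differ.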